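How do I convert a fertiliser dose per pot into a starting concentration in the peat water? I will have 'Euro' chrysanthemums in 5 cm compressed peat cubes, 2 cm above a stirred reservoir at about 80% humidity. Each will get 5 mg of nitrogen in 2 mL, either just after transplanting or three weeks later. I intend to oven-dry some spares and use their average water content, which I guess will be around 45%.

The conversion depends on the water already in each cube, and one average will not describe that. In your setup, expect roughly a fifth of cubes to hold under 30% water by volume just after transplanting. Expect another fifth or so to exceed 70%, with three or more roots clinging together across the gap, probably wicking solution upwards. Those proportions are only a rough guide, so get your own figures for each dosing date.

1. Note the gap, cube height and days since transplanting.
2. Look under the cubes while they are still seated. Pulling them out can make loose roots stick together and spoil the classification.
3. Assign every cube to one of three classes: no roots in the solution, separate roots in it, or an unbroken wet bundle. Count each class. Roots need several days to cross, so the first date may have only one class.
4. Take several undosed spares from each class present. Include those with separate roots, which are not necessarily dry.
5. Weigh the cubes, oven-dry them to constant weight and reweigh. Grams lost equal millilitres of water, and percent water is 100 × grams lost / 125 for your cube size.
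6. Calculate the nominal added nitrogen concentration in mg/L as 1,000 × 5 / (millilitres of water + 2). This is the value after even mixing, before any uptake or binding.

To see what is at stake, a cube at 30% contains 37.5 mL, which gives about 127 mg/L. One at 70% contains 87.5 mL, which gives about 56 mg/L. Your guess of 45% would assign about 86 mg/L to both, concealing a more than twofold difference. You could then mistake a difference in dilution for an effect of dosing date.

Calculate a separate concentration for each class on each date, and report it beside that class's water content and share of the pots.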